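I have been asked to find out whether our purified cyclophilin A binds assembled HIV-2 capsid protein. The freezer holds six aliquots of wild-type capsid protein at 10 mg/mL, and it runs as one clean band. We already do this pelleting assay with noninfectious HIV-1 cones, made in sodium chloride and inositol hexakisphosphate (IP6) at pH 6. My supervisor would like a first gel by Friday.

I need a lattice first, and for HIV-2 that depends on the anion. Our NaCl buffer will probably leave nothing to pellet, even at 3 M with IP6, whereas glutamate should start assembly within minutes. I will incubate 200 µM protein in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES for an hour at 37 °C. I want pH 7.0 for cones and tubes, since our usual acidity would give mostly spheres. Other labs have had mixed results, so I will run our old buffer alongside and inspect both by electron microscopy.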